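Retinal flat mounts are made so that cells can be counted across an entire retina. Dissection, however, removes variable amounts of the thinly populated rim, leaving a specimen with too few cells overall and a misleadingly high density.

Density separation is meant to measure the carbon held on soil minerals. Rinsing out the separating salt also strips carbon, so that pool appears too small. Both procedures discard a distinctive share of their own target.

**Exercise**

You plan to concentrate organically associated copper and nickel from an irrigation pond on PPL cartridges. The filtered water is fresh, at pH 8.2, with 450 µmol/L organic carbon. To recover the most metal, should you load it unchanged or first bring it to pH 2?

**Solution**

A cartridge also divides a sample unevenly, so any target in the rejected share goes uncounted. Charged ligands are the counterpart of the rim and the rinsed carbon. At pH 8.2, most should pass through with their metals, lowering the apparent organic pool.

Acid neutralises ligands but also releases some metal. In fresh river water, the balance favours pH 2: four times the carbon, with half the copper per carbon, gives twice the copper. Nickel roughly doubles too, though neither gains at salinities of about 17 or above. Provisionally choose pH 2, adjusted with trace-metal-grade HCl, and verify the choice for this pond by comparing blank-corrected yields from replicates at both pH values.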